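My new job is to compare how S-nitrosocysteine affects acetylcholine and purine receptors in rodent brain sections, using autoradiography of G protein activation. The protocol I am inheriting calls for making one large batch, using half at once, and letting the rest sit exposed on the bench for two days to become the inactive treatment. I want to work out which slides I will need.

I can't call that second half inactive. Aged this way, S-nitrosocysteine removes nearly the whole receptor-stimulated signal in rat brain sections, while fresh donor raises muscarinic responses and lowers P2Y12 responses.

I need adjacent sections with buffer, fresh donor, aged donor and similarly aged thiol-free vehicle, each with and without agonist. Any inhibition rules out the aged donor as a control. Fresh donor probably acts through S-nitrosylation, and I'll check its specificity with dithiothreitol reversal and other freshly prepared nitrosothiols. I'm rewriting the protocol with buffer as the baseline.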